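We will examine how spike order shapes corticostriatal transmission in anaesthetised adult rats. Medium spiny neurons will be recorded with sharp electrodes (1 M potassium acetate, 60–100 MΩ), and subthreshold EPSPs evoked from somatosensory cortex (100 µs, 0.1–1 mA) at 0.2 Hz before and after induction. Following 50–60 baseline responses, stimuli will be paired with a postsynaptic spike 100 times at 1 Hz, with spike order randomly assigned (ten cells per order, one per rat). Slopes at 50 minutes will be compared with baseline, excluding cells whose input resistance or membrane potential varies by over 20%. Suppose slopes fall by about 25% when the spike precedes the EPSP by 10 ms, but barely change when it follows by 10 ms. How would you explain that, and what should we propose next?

My first question is whether an hour of impalement and test stimulation could lower the slope without any pairing. Synaptic rundown can escape the resistance and voltage criteria. However, both groups experience the same recording duration and stimulation, and order is randomised. Drift would have to cost about 25% in one group while sparing the other, which is unlikely. Shared rundown offset by potentiation in one group is conceivable, but 0.2 Hz testing is mild, and even that would leave an effect of spike order.

I also wonder whether 100 cortical stimuli at 1 Hz could cause depression themselves, with a following spike cancelling it. That is a short train for producing a lasting 25% loss, and again it would affect the mechanism while preserving the timing dependence.

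Biologically, the asymmetry makes sense. A preceding spike admits calcium through voltage-gated channels, which can combine with metabotropic glutamate signalling to release endocannabinoids and reduce glutamate release through CB1 receptors. The opposite order favours NMDA receptor activation, but striatal potentiation generally also needs suitably timed dopamine, which this pairing under anaesthesia doesn't deliberately supply.

I'd therefore read the result as timing-dependent long-term depression when the spike leads, with no net plasticity when it follows under these conditions. Next I'd propose adding phasic stimulation of dopamine neurons within about a second after each pairing, spacing pairings further apart in all comparison groups so that the timing is unambiguous. I'd predict that EPSP-then-spike pairing shifts towards potentiation and that a D1 antagonist prevents this. Separately, I'd test the depression with local CB1 blockade and longer spike–EPSP intervals, including a cortical-stimulation-only group. Identifying the recorded cells as direct or indirect pathway neurons would show whether the flat average conceals opposing responses.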